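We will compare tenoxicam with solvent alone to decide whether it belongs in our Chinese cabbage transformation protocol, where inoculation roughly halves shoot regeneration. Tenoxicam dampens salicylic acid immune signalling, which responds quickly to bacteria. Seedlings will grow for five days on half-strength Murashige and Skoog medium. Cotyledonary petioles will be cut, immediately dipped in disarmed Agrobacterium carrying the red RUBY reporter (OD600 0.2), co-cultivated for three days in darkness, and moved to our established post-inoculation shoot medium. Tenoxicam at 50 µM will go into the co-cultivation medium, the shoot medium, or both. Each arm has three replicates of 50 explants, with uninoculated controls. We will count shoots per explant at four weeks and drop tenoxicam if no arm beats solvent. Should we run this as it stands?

A negative result here would end tenoxicam's chances, so I need each comparison to give it a fair opportunity to work. That requires room for improvement, a way to recognise toxicity, and drug in the tissue when the damaging response begins.

Inoculation halves regeneration, so there is room. With 150 explants per arm, I would expect a substantial rescue to show, although three replicates could miss a small one. The solvent arm covers vehicle effects, and uninoculated explants on the same media should reveal whether 50 µM itself harms regeneration.

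Timing is less secure. The three schedules look exhaustive, but every one starts after the bacteria arrive. The seedlings grow without drug, and the petioles are cut and dipped at once. Only then does tenoxicam begin diffusing from the medium into the tissue, while salicylic acid signalling responds quickly.

Could three days of co-cultivation make up for that delay? It could if the loss of regeneration depends on sustained signalling. But if the early response commits cells at the cut surface to defence or death, later inhibition may not restore them. Nothing stated distinguishes these possibilities, so all three arms could fail even though the drug would work if given earlier. Adding it to the seedling medium would let the tissue take it up beforehand without changing the cutting and dipping routine.

The endpoint matters too. Dampening immunity could increase transformation without increasing total shoots, and RUBY lets me see that on the same plates.

I would therefore amend the experiment before running it. Add an arm with 50 µM tenoxicam in the seedling medium, continued through co-cultivation, with matching solvent and uninoculated controls. Count red shoots alongside total shoots at four weeks, and drop tenoxicam only if no arm, including the pretreated one, beats solvent on either count.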